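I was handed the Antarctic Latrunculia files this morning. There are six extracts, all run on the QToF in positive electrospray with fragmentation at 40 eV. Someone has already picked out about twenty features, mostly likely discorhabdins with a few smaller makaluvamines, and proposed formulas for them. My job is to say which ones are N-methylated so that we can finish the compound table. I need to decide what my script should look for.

My first thought was to flag •CH₃ and CH₄ losses, but methyl-free pyrroloiminoquinones can give both, seemingly by rearranging their core. I need a reference spectrum match, or an extra CH₂ (14.0157 Da) in both the formula and that class's core fragments. For the makaluvamines, I'll compare m/z 202.0975 against 188.0818 and consider other sources of that carbon. Discorhabdins have no established N-methyl marker, so many may stay unassigned. The approach isn't validated, so I'll keep my calls putative and try it first on makaluvamines A (N-methyl) and I (methyl-free).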